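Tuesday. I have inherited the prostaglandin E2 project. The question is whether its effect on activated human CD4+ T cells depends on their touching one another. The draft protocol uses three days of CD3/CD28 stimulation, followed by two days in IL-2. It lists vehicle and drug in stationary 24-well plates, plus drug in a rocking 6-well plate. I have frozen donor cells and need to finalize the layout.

What would I compare the rocked well with? Stationary vehicle will not do. Agitation alone can pull down CD25 and ICAM-1, even in preactivated cells given IL-2, so I could mistake a lower baseline for drug action. Above all, I need rocked vehicle wells.

I will activate each donor's cells together and divide them among all four conditions at equal volume and density. I will use one plate format, since wider wells can reduce contact too. At the split and at 48 hours, I will record both markers' intensity across live singlets alongside percent positive, and check clustering and viability.

My first calculation is log2(rocked vehicle/stationary vehicle), which I expect to be negative. The evidence is thin and labs disagree, so a pilot must tell me the size and spread before I choose donor numbers. Next I will compare log2(drug/vehicle) between rocked and stationary plates within each donor.

If the baseline drops, I cannot credit a changed drug response to separation alone. I will order an LFA-1 blocking antibody to test contact without motion.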